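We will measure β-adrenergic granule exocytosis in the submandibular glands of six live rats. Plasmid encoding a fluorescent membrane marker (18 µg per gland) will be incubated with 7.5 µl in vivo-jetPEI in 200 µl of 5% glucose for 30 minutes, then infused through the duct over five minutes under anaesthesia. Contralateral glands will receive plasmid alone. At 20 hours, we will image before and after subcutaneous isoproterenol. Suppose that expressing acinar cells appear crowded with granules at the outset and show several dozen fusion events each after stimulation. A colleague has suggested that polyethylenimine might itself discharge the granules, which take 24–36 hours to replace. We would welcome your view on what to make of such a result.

The colleague's suggestion is mechanistically reasonable. Polyethylenimine is a membrane-active polycation, and if it emptied acinar cells at infusion, a replacement time of 24–36 hours would leave them incompletely restocked at 20 hours. To undermine the experiment, however, the loss would have to leave the imaged cells visibly short of granules or unable to respond.

The observations show otherwise. The expressing cells, which certainly received plasmid, are crowded with granules before stimulation, and each then produces several dozen fusion events. Any earlier discharge was therefore either limited or sufficiently made good by the time of imaging. A modest reduction in the starting pool cannot be excluded by appearance, but it would not explain a burst of fusion after isoproterenol. Continuing secretion driven by polyethylenimine would be evident in the pre-stimulation recording and would have no reason to begin just after the agonist was given.

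The contralateral glands may offer few labelled acinar cells for comparison, because naked plasmid transfects them poorly. That limits a direct comparison of rates with and without polyethylenimine, but matters little to the main result, since each cell supplies its own baseline.

The result should be read as β-adrenergic granule exocytosis in well-stocked, responsive acinar cells, and the 20-hour protocol can stand. Fusion events per cell and their time course should be reported against the pre-stimulation rate, with the initial images of granule-filled cells shown as the direct answer to the colleague's concern.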